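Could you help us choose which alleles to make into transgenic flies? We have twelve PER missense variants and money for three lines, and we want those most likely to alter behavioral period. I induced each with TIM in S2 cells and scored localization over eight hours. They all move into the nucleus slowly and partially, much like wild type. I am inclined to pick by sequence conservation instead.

Hold off choosing, because scarce importin α1 could be flattening real differences. It imports TIM and thereby PER, and some sublines apparently have too little. First, co-transfect the wild-type pair with constitutive full-length importin α1 or empty vector, sampling hourly at the start. If importin advances or increases entry, retest all twelve with a fixed dose, keeping unsupplemented partners because excess could conceal subtle defects. Shortlist on both onset and plateau. Treat the ranking as provisional, since this importin does not appear to limit period in flies.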